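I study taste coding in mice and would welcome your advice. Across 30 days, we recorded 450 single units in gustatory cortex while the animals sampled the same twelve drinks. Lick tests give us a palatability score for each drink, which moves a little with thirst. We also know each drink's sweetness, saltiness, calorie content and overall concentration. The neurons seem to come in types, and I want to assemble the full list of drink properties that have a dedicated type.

Your main risk is a list that is too short. Sweetness, calories and palatability probably correlate, and thirst moves palatability between days. Distinct cell types can therefore collapse into one cluster, and the best-scoring list can omit real properties.

Pool days with similar preferences. Centre each twelve-drink profile and each property, scale them to unit length, and add sign-reversed responses if coding can go either way. Verify that nearest-neighbour angles are smaller than in random data. Then partition the responses twice: by spherical k-means over several cluster counts, and by the closest signed property within each possible subset. Compare the partitions using adjusted mutual information, a chance-corrected measure of agreement.

Use that score to rank lists of equal length. Set the length by regression, admitting another property whenever it explains at least a further 5% of responses. Publish the leading list at each length, noting which properties recur across pools.

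No general correction for the undercount is known. Estimate yours by running the analysis on artificial neurons with realistic correlations, noise and thirst effects.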